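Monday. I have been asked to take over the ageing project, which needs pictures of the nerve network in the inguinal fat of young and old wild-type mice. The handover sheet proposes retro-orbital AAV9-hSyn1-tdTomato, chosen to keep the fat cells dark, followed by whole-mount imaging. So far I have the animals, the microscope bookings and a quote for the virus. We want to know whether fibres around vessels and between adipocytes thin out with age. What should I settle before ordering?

I must change the promoter to EF1α. Systemic AAV9-hSyn1 can skip TH-positive and CGRP-positive axons here, even though most local nerves contain synapsin, and staining for the reporter won't bring them back. I could mistake unlabelled nerves for absent ones. EF1α reaches both classes and lights up fewer fat cells than CAG. I'll give 1e12 vector genomes, wait four weeks and identify axons by counterstaining, using Cre if I need restricted expression. Labs disagree about this, so I'll first check what fraction of each stained class carries tdTomato at both ages.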